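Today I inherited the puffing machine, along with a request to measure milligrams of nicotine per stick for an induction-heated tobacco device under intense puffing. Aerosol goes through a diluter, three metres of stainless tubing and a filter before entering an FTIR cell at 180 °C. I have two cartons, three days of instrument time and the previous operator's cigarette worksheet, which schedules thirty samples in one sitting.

Thirty in one sitting could mostly measure how dirty my tubing gets. Heated-tobacco deposits can take up more nicotine as they accumulate, even on equipment that behaves well with cigarettes. The hot cell won't protect surfaces upstream.

On day one I'll shorten and clean the line, fit an unused filter and pilot twelve sticks. I need two plots against stick number: nicotine yield, and how far its peak trails acetaldehyde's. Yield is total diluted flow times the full background-subtracted area under the mass concentration curve, on a common temperature and pressure basis.

The usable window begins with the very first stick and closes before nicotine starts slipping behind or shrinking. Calling those early sticks conditioning would throw away my best measurements. I'm pencilling in three per run, but evidence for this drift is limited, so the pilot sets the number.

The remaining days go to runs of that length, each after cleaning and a filter change, plus air-only puffs for carryover and pads for recovery. I'll quote the average of the run means, their spread and my cutoff.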